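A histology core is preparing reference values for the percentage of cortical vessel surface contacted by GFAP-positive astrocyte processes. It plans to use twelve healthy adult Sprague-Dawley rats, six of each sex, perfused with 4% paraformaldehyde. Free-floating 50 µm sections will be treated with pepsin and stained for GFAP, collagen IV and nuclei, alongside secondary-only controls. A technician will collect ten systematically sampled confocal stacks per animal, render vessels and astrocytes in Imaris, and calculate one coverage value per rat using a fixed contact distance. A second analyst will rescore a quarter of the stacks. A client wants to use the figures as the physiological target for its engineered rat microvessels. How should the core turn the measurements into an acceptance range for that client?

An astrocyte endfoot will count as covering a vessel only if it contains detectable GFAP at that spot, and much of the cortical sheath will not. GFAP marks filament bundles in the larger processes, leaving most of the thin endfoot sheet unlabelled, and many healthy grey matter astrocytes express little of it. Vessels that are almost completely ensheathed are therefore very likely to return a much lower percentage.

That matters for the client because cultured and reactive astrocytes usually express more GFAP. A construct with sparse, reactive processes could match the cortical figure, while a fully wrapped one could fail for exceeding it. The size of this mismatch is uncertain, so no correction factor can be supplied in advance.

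A percentage also depends on which vessels get counted, so it is worth asking whether the vessel stain could fail where astrocytes are densest. Logic alone would not say that it does, and it took staining rat brain to find out. Collagen IV tends to fade or vanish along the most heavily GFAP-wrapped stretches, despite pepsin. Poor antibody access is one untested explanation, and the observations are few and unquantified. Imaris would omit those stretches, probably lowering every rat's value without either analyst noticing.

Before setting limits, the core should co-stain pilot sections with an endothelial marker such as RECA-1 and look for GFAP sleeves around collagen-negative vessels. Once that marker proves continuous through the sleeves and leaves GFAP staining intact, it should define the vessel surface in all twelve rats. The mean plus or minus about 2.3 between-rat standard deviations then gives a provisional prediction interval. It should be labelled as GFAP contact under this protocol, since reactive cultured cells could meet it without physiological wrapping.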